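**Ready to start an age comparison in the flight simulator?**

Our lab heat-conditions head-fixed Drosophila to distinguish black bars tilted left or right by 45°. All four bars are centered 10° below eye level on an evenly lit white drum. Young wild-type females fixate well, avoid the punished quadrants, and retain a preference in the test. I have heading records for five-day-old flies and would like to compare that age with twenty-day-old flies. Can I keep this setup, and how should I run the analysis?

**Best answer:** Yes, keep the setup and run an ordinary comparison.

Low pattern placement is a concern on a black background. There, patterns at or below eye level can give almost no memory despite normal discrimination and heat avoidance, and you would start 10–20° above the eye's equator. Your drum is white, so those angles do not transfer. On white, fixation tends to be best around 10–20° below eye level, although a memory advantage there is not established. Your young flies already show that the layout works.

I would proceed as follows.

1. Rear both age groups under the same conditions, using the same strain and sex. Collect new young flies alongside the older ones so that age is not confounded with testing date.

2. Mount all flies in your usual way, with consistent head alignment. Keep the lighting, heat intensity and bar positions fixed.

3. Give every fly the same pretest, training and heat-off test. Punish the left tilt in half of each group and the right tilt in the other half. Interleave the ages through the day.

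4. Decide beforehand how to handle flies that stop flying, and record exclusions by age.

5. For each phase, calculate (safe time − punished time)/total time. The heat-off value is your memory score, with "punished" meaning the quadrants that were heated during training. Look at the pretest values for any initial bias.

6. Compare memory scores between ages with a two-group test such as Mann-Whitney, using one value per fly. Plot the individual scores and give the effect size with its confidence interval.

7. Report training avoidance alongside memory. If older flies also avoid the heat less well, a lower test score could reflect poorer steering or heat sensing, so word your conclusion accordingly.

You have no reason to raise the bars or pilot other heights before starting.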